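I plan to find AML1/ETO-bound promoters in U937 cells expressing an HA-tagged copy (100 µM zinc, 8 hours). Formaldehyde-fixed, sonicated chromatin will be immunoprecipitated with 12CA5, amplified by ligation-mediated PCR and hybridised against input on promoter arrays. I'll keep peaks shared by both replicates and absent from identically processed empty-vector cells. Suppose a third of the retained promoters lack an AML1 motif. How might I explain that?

Follow the DNA from fixation onwards. Formaldehyde links proteins to each other as well as to DNA, so AML1/ETO can capture a promoter through a partner protein or a loop from a distant site. Sonication leaves fragments of several hundred bases, and the array reports only their tiled portions, so a nearby motif could fall outside your search window.

At immunoprecipitation, 12CA5 could collect unrelated chromatin, and PCR and hybridisation could then favour certain sequences. However, cross-reactivity should recur in your empty-vector cells, while sequence biases should appear there too or cancel against input. Random amplification spikes should rarely survive both replicates. To explain a third of your list, artefacts would have to be reproducible and specific to the expressing cells. A few highly accessible promoters might qualify, but probably not that many.

I would read most of these promoters as real sites of association, most likely through tethering by other DNA-binding proteins, such as E proteins bound by the ETO portion, or ETS factors. Looping and degenerate or flanking AML1 sites probably explain others. Widen the motif search and look for partner motifs against GC-matched promoters. A DNA-binding-defective Runt mutant would test this, since purely tethered peaks should persist.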